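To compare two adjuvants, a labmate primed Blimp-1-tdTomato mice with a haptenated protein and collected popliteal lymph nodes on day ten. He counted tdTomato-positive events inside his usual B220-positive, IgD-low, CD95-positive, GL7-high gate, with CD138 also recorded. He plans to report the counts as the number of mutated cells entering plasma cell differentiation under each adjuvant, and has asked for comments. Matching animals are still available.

His counts may cover only the earlier part of differentiation. Rising Blimp-1 appears to accompany loss of GL7, so an adjuvant that leaves more cells at the later stage could look weaker than it is.

He should regate without the GL7 requirement and examine GL7 against tdTomato. Wild-type germinal center cells fix the detection limit, while CD138 helps distinguish bright from dim. The provisional total is the sum of GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. He should omit GL7-negative dim cells, as these are expected to be mostly germline and would inflate the total. Conventional B220-intermediate, CD138-positive plasma cells should also be omitted this early, without excluding cells for CD138 alone.

These assignments rest on sparse evidence from GFP reporter spleens, and his reporter, tissue and antigen all differ. For each adjuvant, he should sequence a few cells from every included and omitted fraction, using GFP-free or otherwise reporter-negative germinal center cells as the mutated reference. Only fractions in which most cells exceed follicular B cell background belong in his final count.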